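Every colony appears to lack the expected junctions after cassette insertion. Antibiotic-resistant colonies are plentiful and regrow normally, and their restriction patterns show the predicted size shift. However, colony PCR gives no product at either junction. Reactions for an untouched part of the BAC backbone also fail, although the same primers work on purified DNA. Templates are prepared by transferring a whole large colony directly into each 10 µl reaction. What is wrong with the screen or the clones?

The screen is almost certainly failing because there is too much colony in the reaction. A whole large colony in 10 µl brings enough debris and agar to inhibit PCR. The failed backbone control shows that the junction negatives are uninformative, while normal regrowth and the predicted size shift suggest that the clones are fine.

Touch a colony lightly with a tip, disperse it in 50 µl of water, and spot a little on a selective plate to keep it. Heat the rest at 95°C for 5 to 10 minutes, spin, and use 1 µl of supernatant in a 20 to 25 µl reaction. Run 30 to 35 cycles, since BACs are single copy, and keep products below about 1 kb where possible.

For a quick confirmation, test a few lysates neat and at 1:10 with the backbone primers. Include purified BAC alone and with a whole colony added. If the colony abolishes that product, you have demonstrated inhibition. If purified BAC alone fails, replace the PCR reagents.

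You can also run the junction PCRs now on the DNA prepared for the digests. If the backbone amplifies but the junctions still don't, check primer orientation and annealing temperature, then amplify across the whole insertion with the two outside primers. Sequence the junctions of two good clones and carry on.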